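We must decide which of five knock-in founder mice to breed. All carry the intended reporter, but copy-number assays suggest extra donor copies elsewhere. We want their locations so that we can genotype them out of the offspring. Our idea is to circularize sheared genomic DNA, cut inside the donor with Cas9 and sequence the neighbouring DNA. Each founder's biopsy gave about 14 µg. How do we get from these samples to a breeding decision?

The breeding decision needs mapped junctions, and mapping needs enough circles, so begin with how circles arise.

1. Let M be the input mass and p the probability that a fragment end receives an adapter. Exonucleases spare only fragments capped twice. If the ends behave independently, the surviving fraction is p².
2. Let q be the fraction retained through all other steps. Circle mass is then C = Mp²q, and recovery is r = C/M = p²q.
3. It follows that making ends ligate three times as often gives nine times the circles, at identical fragment length. Recovery need not be constant. Damaged ends are a plausible, unproven reason why sonication can yield much less than enzymatic fragmentation.
4. For n reactions of 250 ng, the input needed is M = 250n/r ng. Two separate donor guides and a control make n = 3. The usual sonication figure of 1% demands 75 µg, apparently excluding every founder. Yet 14 µg suffices at about 5.4%, which enzymatic fragmentation may reach.
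5. Measure r before taking more tissue, since the evidence behind that expectation is narrow. Set a 300 bp enzymatic digestion using comparable spare DNA, then fragment 3.5–4 µg in EDTA-free buffer. Repair, A-tail, add stem-loop adapters and select with lambda exonuclease and exonuclease I. Apply USER and polynucleotide kinase, circularize at 5 ng/µL, treat with Plasmid-Safe DNase and quantify.
6. If r is adequate, cut each founder's circles with guides near either donor end, using 250 ng in 100 µL and 90 nM each of Cas9 and guide. Sequence and map the flanks.
7. Test every proposed insertion by junction PCR, as more than half may fail confirmation.

Prefer founders whose confirmed extra insertions are unlinked to the reporter, and follow those junctions in their pups. An empty search does not clear a founder, because repeats and long homology arms can defeat short reads, and copies lacking the guide sites remain invisible.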